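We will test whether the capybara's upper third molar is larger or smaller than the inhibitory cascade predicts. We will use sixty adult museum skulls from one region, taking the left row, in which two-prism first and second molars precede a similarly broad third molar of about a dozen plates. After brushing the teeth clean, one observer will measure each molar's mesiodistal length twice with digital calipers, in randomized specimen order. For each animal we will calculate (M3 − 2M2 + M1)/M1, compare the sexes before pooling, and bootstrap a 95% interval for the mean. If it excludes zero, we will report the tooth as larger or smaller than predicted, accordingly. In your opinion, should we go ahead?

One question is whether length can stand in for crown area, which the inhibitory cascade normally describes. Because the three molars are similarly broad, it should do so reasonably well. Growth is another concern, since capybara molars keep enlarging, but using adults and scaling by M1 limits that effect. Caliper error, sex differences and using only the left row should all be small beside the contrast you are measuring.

Could the remaining differences in width still change the verdict? Length and area can disagree when the third molar lies close to its prediction, because a slightly wider second molar or a narrower third is then enough to reverse the sign. Here the first two molars have two prisms each and should be similar in length, so the predicted third is about as long as either. A dozen plates should make it roughly three or more times that long. To fall below prediction by area, it would need to be only about a third as wide as its neighbours, which their similar breadth rules out.

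The direction is thus strongly expected, and sixty skulls will add a sound estimate of the size of the departure. Your report makes no claim about developmental cause, so it needs no further measurements.

I would go ahead as planned and report the mean index with its interval, which will almost certainly show a third molar larger than predicted.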